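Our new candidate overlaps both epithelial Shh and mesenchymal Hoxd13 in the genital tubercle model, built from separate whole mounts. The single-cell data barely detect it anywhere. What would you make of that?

I would suspect background staining first. Signal spanning both compartments, with almost nothing in the single-cell data, fits trapped probe or overdevelopment, especially around the urethral plate. The model cannot establish expression in both tissues anyway, because small registration errors and generous thresholds readily smear a domain across that boundary. If you registered on autofluorescence, dark epithelial stain can hide landmarks and spread mapped signal into the mesenchyme. See how far Shh spills over as a rough guide to that error.

The next possibility is real expression that the sequencing missed. Pool counts by cluster, and check that the stage and sex match and that Shh and Hoxd13 populations are well represented. Look for reads just beyond the annotated 3' end too, since an incomplete annotation can hide a gene, and extending it recovers the counts.

The quickest test is to section a few of your stained whole mounts transversely at 15 to 20 µm. Colour in the lumen, on the surface or as a uniform haze suggests background. Cellular staining in one compartment points to a mapping error, while staining in both deserves following up.

For background, repeat with a nonoverlapping probe, more stringent washes and a sense control developed equally long. If it looks real, run HCR or RNAscope for the candidate, Shh and Hoxd13 on the same section, with qPCR on separated epithelium and mesenchyme as a fallback. Until then, mark the domain as provisional.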